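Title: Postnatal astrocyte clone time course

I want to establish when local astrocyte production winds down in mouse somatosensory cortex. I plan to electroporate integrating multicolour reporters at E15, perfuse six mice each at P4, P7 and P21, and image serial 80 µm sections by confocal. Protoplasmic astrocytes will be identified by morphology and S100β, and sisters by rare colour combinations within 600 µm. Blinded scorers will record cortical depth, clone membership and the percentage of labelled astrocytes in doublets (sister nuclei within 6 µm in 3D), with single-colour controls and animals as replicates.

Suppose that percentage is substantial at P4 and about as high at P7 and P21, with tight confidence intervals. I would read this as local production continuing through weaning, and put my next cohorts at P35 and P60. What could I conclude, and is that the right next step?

I first want to know what makes a doublet a sign of recent division. In a population whose daughters promptly migrate apart, close pairs are short-lived, so their frequency tracks the birth rate. Protoplasmic astrocytes need not behave that way. They divide locally, elaborate dense processes and settle, and two sisters can keep their cell bodies together while extending territories in opposite directions. A pair born at P5 could therefore still be a doublet at P21.

That leaves two explanations for a flat percentage. New pairs might keep forming as older ones separate, or division might have stopped and left lasting pairs behind. Tight confidence intervals cannot distinguish these. I might expect cortical growth to pull old sisters apart, but expanding neuropil need not separate touching somata. If pairs persist, P35 and P60 could return the same percentage and appear to extend production into adulthood.

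Other worries seem smaller. Unrelated cells could share a colour, but rare combinations make chance matches within 6 µm unlikely. Sectioning will split some pairs, although few at that spacing in 80 µm slices. Integrating reporters avoid dilution through division. S100β also marks some oligodendrocyte lineage cells, but morphology helps exclude them, and perfect identification would still not date a division.

I would conclude only that closely apposed sisters are similarly common at all three ages. I am fairly confident that reading this as production through weaning risks mistaking old pairs for new ones. My one change would be to replace the P35 and P60 cohorts with EdU labelling in separate windows, around P4, P7, P14 and P20, collecting all animals at P21 and scoring EdU in reporter-labelled astrocytes. The fall in labelling across windows would show when production winds down, while doublets labelled by early pulses but not late ones would support persistence. I would add older animals only if the last window still showed appreciable incorporation.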